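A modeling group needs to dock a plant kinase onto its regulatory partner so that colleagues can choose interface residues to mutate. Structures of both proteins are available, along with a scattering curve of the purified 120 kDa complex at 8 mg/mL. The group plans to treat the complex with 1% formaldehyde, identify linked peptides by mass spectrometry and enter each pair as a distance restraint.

A linked peptide pair records that two residues met during the reaction, without identifying the particle that held them. Thus,

observed links = native contacts + contacts within distorted complexes + contacts between complexes.

Docking assumes that the last two terms vanish, but 1% formaldehyde can create both in purified protein within 10 minutes. A 30 Å Cα cutoff cannot certify the sample, because local contacts survive damage and most links still fit. Those terms must therefore be minimized chemically and checked independently.

Use freshly dissolved BS³ in amine-free buffer at pH 7.4, since 1-10 mM typically preserves overall shape for up to an hour. Molar excess is mM × kDa / (mg/mL), so 1 mM gives 15-fold here. Try times around 30 minutes, quench with 20-50 mM Tris, pH 8, and take the shortest giving sufficient linkage on a denaturing gel.

Because experience covers few proteins, compare background-subtracted scattering with that of untreated complex. Dock only with links from samples that gain no intensity below about 0.5 nm⁻¹.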